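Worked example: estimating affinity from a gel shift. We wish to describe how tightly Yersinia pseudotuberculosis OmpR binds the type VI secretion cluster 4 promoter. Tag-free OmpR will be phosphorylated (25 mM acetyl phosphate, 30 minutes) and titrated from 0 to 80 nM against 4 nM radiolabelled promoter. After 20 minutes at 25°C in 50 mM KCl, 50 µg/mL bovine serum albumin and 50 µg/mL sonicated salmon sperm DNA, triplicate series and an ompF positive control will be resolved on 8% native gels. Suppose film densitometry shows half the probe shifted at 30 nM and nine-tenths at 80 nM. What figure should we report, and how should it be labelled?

I'll follow the OmpR first. Acetyl phosphate, given magnesium, will phosphorylate some fraction of it, while some may be inactive and some may lose its phosphate during binding and electrophoresis. Albumin limits losses to the tube. My concentration axis therefore counts protein added, and the active concentration could be lower.

Next it meets DNA, and I wonder whether it would shift any fragment. Salmon sperm DNA at 50 µg/mL supplies about 75 µM base pairs, whereas a probe of roughly 300 base pairs supplies about 1.2 µM. An indiscriminate binder would put only about a sixtieth of itself on the probe, little more than 1 nM even at the top dose. That cannot shift 3.6 nM of probe, so general stickiness doesn't explain the result. The competitor may still hold some protein, making binding look weaker.

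The probe itself removes little. At the midpoint, 2 nM is bound, taking 4 nM OmpR if one dimer binds, or somewhat more with several sites. That is a modest correction to 30 nM. Some complex may then dissociate in the gel, and film can compress strong bands, so I would measure loss of free probe on an exposure within the linear range. Reaching nine-tenths shifted argues against major losses.

Finally, I check the curve. A single site half filled at 30 nM would be about 73% filled at 80 nM. Reaching 90% implies a Hill coefficient of roughly 2, compatible with dimerisation or cooperative binding, although two points from film cannot establish that.

I would report about 30 nM, labelled as the apparent half-saturation concentration (K½, or apparent Kd) for total acetyl phosphate-treated OmpR, expressed as monomer. I would state the conditions alongside it: 4 nM probe, 25°C, 50 mM KCl and 50 µg/mL competitor DNA. It describes tight, preferential promoter binding, without being an intrinsic single-site constant.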